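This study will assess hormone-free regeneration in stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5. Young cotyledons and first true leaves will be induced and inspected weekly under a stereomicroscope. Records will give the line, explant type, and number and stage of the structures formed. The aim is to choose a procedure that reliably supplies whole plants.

The outcomes will be cotyledonary embryos and rooted plants per explant. Globular counts will not determine success, because dexamethasone throughout the medium generates masses of structures that arrest at that stage. The main treatment will therefore be an alginate bead, loaded with 10 µM dexamethasone and placed on the upper leaf surface, over medium without hormones or inducer. This gives fewer embryos, but ones that can mature. Cotyledonary embryos will continue without dexamethasone. As existing evidence is qualitative, we will compare yields against solvent-only beads and a few explants on dexamethasone medium.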